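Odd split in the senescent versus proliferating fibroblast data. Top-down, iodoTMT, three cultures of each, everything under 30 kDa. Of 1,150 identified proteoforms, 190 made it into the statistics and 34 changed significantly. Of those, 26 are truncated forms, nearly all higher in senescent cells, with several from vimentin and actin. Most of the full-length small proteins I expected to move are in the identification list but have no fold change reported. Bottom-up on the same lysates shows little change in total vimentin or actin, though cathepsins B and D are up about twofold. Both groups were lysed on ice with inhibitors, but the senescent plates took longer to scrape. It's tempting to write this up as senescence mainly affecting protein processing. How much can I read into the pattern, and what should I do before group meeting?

You can say that some truncated forms are more abundant in the senescent lysates, but not yet that senescence mainly affects processing. You tested only 17% of your identifications. IodoTMT quantifies only proteoforms containing cysteine, and even those often lack a full set of reporters, which intact proteins release poorly at sequencing energies. Those two losses probably explain your missing small proteins, whose behavior remains unknown. The 30 kDa cutoff adds another bias, since vimentin and actin can appear only as fragments.

Before group meeting, count cysteines in all 1,150 proteoforms and separate the cysteine-free ones from those lost to weak reporters or filtering. Check whether requiring six channels discarded any on/off changes. Then compare 26 of 34 (76%) with the truncated share of the other 156 tested. If it's similar, truncations aren't enriched among the hits, although their shared direction still needs explaining. Check that it holds in each culture and survives normalizing to full-length proteoforms. Human vimentin has just one cysteine, Cys328, so any quantified fragment that doesn't span it suggests co-isolation or misassignment.

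If many cysteine-containing forms lack reporters and you used a single HCD scan, even stepped at 30/40/50%, reinject the pool with two scans per precursor. Start with CID at 25% for identification and HCD at 80% for reporters. Expect fewer identifications and only a partial rescue, then see whether the pattern holds among the newly quantified forms.

The increase in truncated forms could reflect cleavage in living cells or during harvest. Higher cathepsins fit both, because lysis releases them and the senescent plates waited longer. Flat bottom-up totals also fit both, as fragments yield mostly the same peptides. Look at your inhibitor cocktail, since many lack pepstatin A for cathepsin D, and you also want E-64 or leupeptin for cathepsin B.

The quickest deciding experiment is a vimentin and actin western, using antibodies that recognize the fragment regions. Lyse both groups directly in hot SDS, alongside your usual lysis with matched short and long delays. Fragments that grow with delay implicate handling, while a difference that survives hot SDS supports cleavage in the cells. A label-free run of leftover unlabeled lysate would recover the cysteine-free proteins.

For the slide, I'd write "Truncated forms are elevated among quantifiable cysteine-containing proteoforms under 30 kDa; harvest control pending."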